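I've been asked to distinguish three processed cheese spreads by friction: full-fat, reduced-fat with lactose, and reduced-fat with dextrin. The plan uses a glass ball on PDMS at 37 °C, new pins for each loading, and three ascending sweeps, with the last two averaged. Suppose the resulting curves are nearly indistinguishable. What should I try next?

Carry-over between recipes would be most people's suspect, but new pins each time make that unlikely.

What bothers me is that every retained number comes from a portion that has already been tested. If testing changes materials by unequal amounts, it can erase differences they started with. Here the first sweep probably coalesces fat into a lasting film. The full-fat and lactose spreads are likely to lose more friction than the dextrin one, so I could call them alike when only their sheared remains are alike.

Before changing the load or the surfaces, I'll compare first sweeps. I'll use a fresh aliquot for every replicate, keep the resting time constant, and do no running-in with sample present. The mean first sweep, with its standard deviation across aliquots, will be each spread's Stribeck curve. Sweeps two and three get their own averages, and each aliquot's fractional fall in peak friction, (μ₁ − μ₃)/μ₁, will indicate shear stability. If sliding has hidden a difference, the first sweeps should separate.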